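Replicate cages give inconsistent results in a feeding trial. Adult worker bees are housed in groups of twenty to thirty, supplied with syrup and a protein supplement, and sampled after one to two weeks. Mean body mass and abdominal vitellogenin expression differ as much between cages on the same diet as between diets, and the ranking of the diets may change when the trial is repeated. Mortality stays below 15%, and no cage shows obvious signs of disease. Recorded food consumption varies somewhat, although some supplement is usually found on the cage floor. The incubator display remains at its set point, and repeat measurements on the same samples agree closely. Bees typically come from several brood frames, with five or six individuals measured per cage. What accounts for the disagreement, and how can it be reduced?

The likeliest explanation is real variation between cages, particularly in how many bees have become forager-like, with too few cages to average it out. Cage mates share food and a social environment, so the cage is the replicate, and diet rankings based on two or three cages can easily flip. I'd tackle the sources in this order:

- Even same-age caged honeybees split into nurse-like and forager-like states by about day 8, in proportions that vary between cages. Foragers are lighter and typically express less vitellogenin. Score hypopharyngeal glands blind, since they shrink in forager-like bees, and ideally classify each bee by cuticular hydrocarbons against hive nurses and foragers.
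- Starting bees may differ in colony and age. Collect workers emerging within 24 hours, then mix and randomise them, or give each colony its own cage on every diet. Sample at one fixed age, such as day 10, because vitellogenin changes quickly.
- Protein intake probably varies more than the records show, because spillage counts as eating. Use feeders with catch trays, replace food daily, and correct for spillage and evaporation using bee-free cages. Express intake per living bee.
- Social conditions differ, and some queenless workers activate their ovaries. Use the same group size throughout, give every cage the same comb and queen pheromone treatment, and sample ten bees at random.
- Shelves can differ despite a steady display. Log temperature and humidity at cage level, and spread diets across positions.

Weigh bees with the gut removed, or use dry head and thorax mass, since caged bees retain faeces and a full crop adds tens of milligrams. Also confirm that two reference genes stay stable across diets, since repeatable qPCR can still be badly normalised.

For a quick diagnosis, plot existing cage means against source frame, sampling age, group size, intake and shelf. Then fit a mixed model with diet and trial as fixed effects and cage as random. Once bees are classified, report results with and without state in the model, because diet may itself shift maturation. Large variance within cages calls for measuring more bees, while large variance between them calls for more cages.

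Start the next trial with six to eight cages per diet, plus a syrup-only control. If that control separates clearly but the diets still swap places, their differences are probably too small to rank at that scale.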